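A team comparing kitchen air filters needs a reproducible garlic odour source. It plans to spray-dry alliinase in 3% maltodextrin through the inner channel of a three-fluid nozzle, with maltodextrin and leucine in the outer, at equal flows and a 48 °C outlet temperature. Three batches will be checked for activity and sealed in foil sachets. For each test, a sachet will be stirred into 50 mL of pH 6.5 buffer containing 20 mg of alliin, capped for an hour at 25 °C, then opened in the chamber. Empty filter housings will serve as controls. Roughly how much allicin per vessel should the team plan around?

Stoichiometry sets the ceiling. Twenty milligrams of alliin is about 113 µmol, and two molecules are needed for each molecule of allicin, so complete conversion gives about 56 µmol, or 9.2 mg.

The main uncertainty is how much enzyme survives drying. A 48 °C outlet is mild, evaporation keeps the droplets cool, and maltodextrin offers some protection, although atomisation could still cost a sizeable share of the activity. That loss would not translate proportionally into lost allicin, because the surviving enzyme has an hour to work on a fixed amount of substrate. The required average rate is only about 2 µmol per minute. Allowing for slowing as alliin runs out, a sachet with an initial activity of 10 to 20 µmol per minute should approach completion, and the planned batch checks will show whether that margin exists.

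Slow release is unlikely to matter, since maltodextrin dissolves readily and leucine should delay wetting only briefly under stirring. The buffer is near the enzyme's preferred pH, and allicin should decompose little in an hour at 25 °C. Synthetic alliin containing both diastereomers could react more slowly, though ample enzyme would narrow the difference. Escape into the capped headspace should be negligible. Even after opening, most allicin will initially remain dissolved, so the airborne dose will be much smaller and will include more volatile breakdown products. The empty housings provide the appropriate reference for that release.

The team can reasonably proceed as designed and plan around 8 mg of allicin per vessel, or about 0.16 mg/mL in the liquid, with 7 to 9 mg a plausible range for adequately active batches.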